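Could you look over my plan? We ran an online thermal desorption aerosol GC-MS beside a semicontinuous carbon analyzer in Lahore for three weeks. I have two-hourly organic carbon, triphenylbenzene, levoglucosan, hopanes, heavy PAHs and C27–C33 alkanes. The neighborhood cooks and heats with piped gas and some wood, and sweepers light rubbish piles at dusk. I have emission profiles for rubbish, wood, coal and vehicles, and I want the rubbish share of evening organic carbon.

Add a natural gas profile before running the chemical mass balance. Faster sampling leaves the equation unchanged: each marker concentration is the sum of F × S over sources, where F is the marker-to-carbon ratio and S is source organic carbon.

Gas may supply just a percent or two of that carbon, yet be very rich in PAHs such as benzo[ghi]perylene. To cover those PAHs instead, rubbish needs extra carbon of about S_gas × F_gas/F_rubbish. Triphenylbenzene cannot veto this, because the solver weighs it against all the other species. Your rubbish figure could end up around one and a half times as large with almost identical R² and χ².

That size rests on limited evidence, so solve each evening interval with and without gas, keeping species and uncertainties fixed. Compare all contributions and look for modeled triphenylbenzene exceeding the measurement. Keep gas in the reported solution even if dropping it leaves less carbon unexplained. Finally, try a smoldering rubbish profile and, separately, another wood profile to establish a sensitivity range.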